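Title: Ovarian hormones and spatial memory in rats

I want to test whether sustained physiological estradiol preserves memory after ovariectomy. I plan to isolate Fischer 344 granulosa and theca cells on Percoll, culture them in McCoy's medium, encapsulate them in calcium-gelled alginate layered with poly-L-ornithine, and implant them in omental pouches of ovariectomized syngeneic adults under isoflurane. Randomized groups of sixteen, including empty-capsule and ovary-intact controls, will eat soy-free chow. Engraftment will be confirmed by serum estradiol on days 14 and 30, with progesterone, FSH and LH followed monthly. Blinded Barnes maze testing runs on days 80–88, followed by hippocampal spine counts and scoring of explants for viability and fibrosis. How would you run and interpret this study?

Let's follow the granulosa and theca cells into the rat. They lose their blood supply at isolation, pass through culture, and then depend on diffusion through alginate for three months. Early oxygen shortage could kill some, but the omentum is well vascularized, and estradiol on days 14 and 30 should reveal a failed start. Rejection is unlikely with syngeneic cells. Empty capsules control for surgery and materials, while soy-free chow removes the main dietary estrogens.

The second and third months are less secure. Calcium alginate gradually loosens, and exposed poly-L-ornithine can attract macrophages and fibrotic overgrowth, restricting diffusion. Granulosa cells may also luteinize and shift toward progesterone, or lose the androgen supply they need from theca cells. A graft that worked on day 30 could therefore make little estradiol when the maze begins fifty days later. Since hippocampal spines respond to estradiol withdrawal within days, we could mistake a faded graft for a hormone that fails to protect memory.

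Would the other measurements warn us? They might, but luteinized cells can look viable and keep releasing progesterone. FSH and LH respond to several ovarian signals, including inhibin and progesterone, so neither establishes that estradiol remains physiological. Those other secretions also matter if memory improves, because the graft replaces more than one hormone.

I would run the study with one addition: extend serum estradiol measurements to about day 60, a few days before the maze, and tissue collection, using an assay sensitive at low rat concentrations. I am fairly sure this gap matters, although the grafts may well last. If levels stay within the intact range, better memory than in empty-capsule rats supports protection by ovarian hormone replacement, with estradiol a plausible contributor. If levels fade, a negative result says little about sustained estradiol.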